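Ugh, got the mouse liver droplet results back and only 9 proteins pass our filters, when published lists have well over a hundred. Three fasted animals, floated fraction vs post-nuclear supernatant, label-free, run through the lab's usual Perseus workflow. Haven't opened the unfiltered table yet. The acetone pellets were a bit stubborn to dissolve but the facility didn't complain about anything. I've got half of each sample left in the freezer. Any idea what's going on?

I suspect the filters, so open the unfiltered table and find PLIN2, PLIN3, ABHD5 and HSD17B13.

1. If they're strong in the floats but missing from the supernatants, the valid-value filter probably discarded your best hits. Require values in just one group, then impute.
2. If they're enriched but not significant, three replicates may be too few for your cutoff. Try limma paired by animal at 5% FDR.
3. If they're weak and the floats have few identifications, suspect the pellets. Dissolve the reserves in 5% SDS without overdrying, then use SP3 or S-Trap.
4. If they're present but unenriched, check normalisation, then ER and mitochondrial carryover, which calls for more float washes.

Keep the frozen halves until you've looked, since reanalysis may be enough.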